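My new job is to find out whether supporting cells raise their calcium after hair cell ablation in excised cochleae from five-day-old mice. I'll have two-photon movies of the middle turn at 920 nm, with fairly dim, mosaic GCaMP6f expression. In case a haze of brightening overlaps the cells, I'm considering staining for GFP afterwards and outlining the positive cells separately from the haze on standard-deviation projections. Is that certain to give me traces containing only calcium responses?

Cochlear tissue at this age can brighten under two-photon imaging even when it contains no indicator. After ablation that light lasts about a minute, much like averaged GCaMP responses, so if I outlined everything that brightened, I could count it as calcium.

Will careful outlining guarantee clean traces? No. It is a workable way to get separate traces for cells and patches, but a GFP-positive outline can still contain intrinsic brightening. Staining tells me where the indicator is, and leaves open how much of the change it produced. With dim cells, that gap matters.

I therefore need about three indicator-free pups, also five days old. I'll lesion several middle-turn sites in each, with the same power, gain and depth, and analyse comparable cell-sized regions. Then I'll set their raw fluorescence changes beside those of my expressing cells.

A negligible control signal lets me proceed as planned. If it is appreciable, I'll keep the verified outlines, run indicator-free cochleae alongside every treatment, and report only the clear excess as calcium.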